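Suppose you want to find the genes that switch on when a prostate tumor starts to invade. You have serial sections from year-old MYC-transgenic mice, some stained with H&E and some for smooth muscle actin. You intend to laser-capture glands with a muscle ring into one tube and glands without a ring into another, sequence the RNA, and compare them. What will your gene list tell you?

It may mostly tell you how two pre-invasive stages differ. In these animals the ring goes first and the basal cells go later, so your second tube will collect cribriform lesions that have never entered the stroma. Deeper sequencing cannot repair that labeling.

So, before you cut, map each lesion on a flanking section stained for keratin 5 or p63, and make sure the benign glands light up. Then set out four tubes. The first takes ordinary intraepithelial neoplasia, or PIN, with polarized cells and a mostly intact basal layer. The second takes confined cribriform glands with surviving basal cells, however little muscle remains. The third takes small buds pushing into stroma, with their basal status recorded. Only glands that infiltrate and have no basal cells on two levels go into the fourth, as definite carcinoma.

Where will you find the buds? Look along the edges of cribriform glands, and don't hunt for the ugliest nuclei. Those will lead you back to PIN, because cells that are just beginning to invade look milder.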